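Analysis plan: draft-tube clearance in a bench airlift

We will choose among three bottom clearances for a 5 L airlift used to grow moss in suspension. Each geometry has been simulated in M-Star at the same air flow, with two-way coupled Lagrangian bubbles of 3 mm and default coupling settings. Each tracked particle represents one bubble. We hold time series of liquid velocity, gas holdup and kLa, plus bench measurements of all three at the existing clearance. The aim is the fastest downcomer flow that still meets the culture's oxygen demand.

Use the existing runs as they stand, and compare the clearances directly on time-averaged velocity, holdup and kLa.

The default coupling becomes a problem when several bubbles are grouped into a parcel. A parcel of N exerts N^n times one bubble's force, so with M-Star's customary n = 0.5, groups of 50 lose roughly half the bubble-driven circulation with little change in kLa. Here each particle is one bubble, and one raised to any power is one. The liquid already receives the full force, and changing the exponent would alter nothing.

The analysis will proceed as follows.

1. Plot downcomer velocity and holdup against time for each run, and discard the start-up period during which either is still drifting.

2. Average the remaining record over many circulation times, using the same sampling regions in every geometry. Estimate uncertainty from the means of blocks long enough to be roughly independent.

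3. Compare the simulation of the existing clearance with the bench measurements. Assess velocity, holdup and kLa separately, and investigate any disagreement large enough to affect the choice.

4. Repeat the narrowest clearance on a finer grid, confirming that the change in velocity is small beside the differences between designs.

5. Calculate oxygen supply as kLa × (C* − C), where C* is the saturation concentration and C is the lowest acceptable dissolved oxygen concentration. Exclude any clearance whose supply falls below the culture's peak uptake rate.

6. Rank the remaining clearances by mean downcomer velocity, reporting differences smaller than their uncertainty as unresolved.

7. Fit the draft tube at the preferred clearance, and confirm circulation and oxygen transfer on the bench before starting a culture.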